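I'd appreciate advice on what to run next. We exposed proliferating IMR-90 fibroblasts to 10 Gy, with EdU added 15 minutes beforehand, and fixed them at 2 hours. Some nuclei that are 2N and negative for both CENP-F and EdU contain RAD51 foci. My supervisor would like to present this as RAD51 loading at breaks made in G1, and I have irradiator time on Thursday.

Use Thursday to block division. Cells irradiated in G2/M can divide within two hours, even after 10 Gy, and their damaged daughters pass all your G1 criteria, including the EdU test.

Run sham and irradiated cultures with vehicle or 50 ng/mL nocodazole, present from 1 hour before exposure until fixation. Score only 2N, EdU-negative interphase nuclei and subtract each matching sham. If the response vanishes under the block while S/G2 cells still form foci, it was probably carried through mitosis. Persistence supports G1 loading. Until then, say only "G1 at fixation."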